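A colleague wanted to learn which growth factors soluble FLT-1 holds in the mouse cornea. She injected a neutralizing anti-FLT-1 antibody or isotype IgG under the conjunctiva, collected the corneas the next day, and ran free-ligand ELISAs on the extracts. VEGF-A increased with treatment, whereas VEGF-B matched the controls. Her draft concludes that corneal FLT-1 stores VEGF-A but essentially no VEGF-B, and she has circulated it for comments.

Such increases arise when antibody dislodges ligand already bound, so each reflects both the pool and the fraction dislodged. VEGF-B could be plentiful yet remain attached, despite sharing a binding region with VEGF-A. Evidence for such selectivity is limited, so she should test her antibody.

She should preload immobilized FLT-1 with each ligand separately, add antibody or isotype with ligand held constant, wash after about six hours, and detect retained ligand. After background subtraction, displacement is 1 − (antibody signal / isotype signal). Unless VEGF-B comes off, its flat level is inconclusive, and she should measure its complexes directly.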